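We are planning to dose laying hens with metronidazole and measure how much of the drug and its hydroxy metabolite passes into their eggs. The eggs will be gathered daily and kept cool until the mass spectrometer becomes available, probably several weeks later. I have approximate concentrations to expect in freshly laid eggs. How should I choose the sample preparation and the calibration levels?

The usual choice is a method matched to fresh-egg concentrations, but refrigerated eggs will no longer contain those amounts when you extract them. Allow for losing roughly three fifths of the drug and three quarters of the metabolite over a month at 4 °C. Labelled standards added during extraction cannot make up for this.

Your best course is to blend each egg on collection day, measure a portion if you can, and store one-use aliquots at −20 °C. Both analytes are stable there for a month, though longer storage needs checking.

Otherwise, design for the day of analysis. After m months of refrigeration, estimate the drug as its starting level × 0.40^m and the metabolite as its starting level × 0.25^m. Unless both comfortably exceed your quantification limits, adopt a preparation that concentrates the extract. Spread matrix-matched standards from beneath the lowest estimate to beyond the fresh level, staying within the validated range.

The factors are uncertain and first-order decay is only an assumption, so compare fresh and stored replicates from your dosed hens early. Publish the concentrations actually measured, with storage duration and temperature.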